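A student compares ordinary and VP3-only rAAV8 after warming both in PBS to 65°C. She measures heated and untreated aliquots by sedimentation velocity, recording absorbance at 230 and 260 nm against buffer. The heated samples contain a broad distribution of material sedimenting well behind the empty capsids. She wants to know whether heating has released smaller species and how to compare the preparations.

**1. When can an apparent population of small AAV species be misleading?**

In mass photometry on bare glass, broad counts below 2 MDa can accompany capsids that repeatedly land and leave. Heating makes ordinary capsids stick, whereas VP3-only capsids continue to unbind. A difference in adhesion can then pass for a difference in fragmentation, and a buffer blank cannot correct it.

**2. Does that concern affect her result?**

It does not, because she measured sedimentation through solution. Her signal does not depend on counting landings on glass, so there is no unbinding background to diagnose. Given a sound fit, she can read the slower material as real smaller species and use each untreated aliquot as its preparation's baseline.

**3. How should she finish the comparison?**

She should integrate the same slow region in every distribution, divide by the corresponding starting absorbance at that wavelength and path length, and compare heated with untreated values. The two wavelengths help identify the material, since DNA contributes relatively more at 260 nm and protein at 230 nm.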